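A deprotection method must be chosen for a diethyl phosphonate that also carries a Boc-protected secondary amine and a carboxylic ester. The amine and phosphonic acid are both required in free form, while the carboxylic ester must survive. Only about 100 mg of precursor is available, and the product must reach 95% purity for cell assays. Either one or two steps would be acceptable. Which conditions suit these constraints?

Use TMSBr in acetonitrile with 3-mercaptopropyl silica and triethylamine, followed by a short TFA treatment if any Boc remains. TMSBr cleaves phosphonate esters while sparing ordinary methyl or ethyl carboxylates, and often removes much of the Boc too. The additives are there to trap the released ethyl bromide, which can alkylate the freed amine even at room temperature. Omitting base is no guarantee against this, and base alone could worsen it. The main risk to the ester is the acidic workup.

Try 5 to 10 mg first, as the amounts may need adjusting for your substrate. Dry the precursor by coevaporation with toluene. Under nitrogen, add dry thiol silica and triethylamine (3 to 4 equivalents each) and enough dry acetonitrile for a mobile slurry, then about 8 equivalents of fresh TMSBr at 0 °C. Stir at room temperature until LC-MS shows no monoethyl ester (28 Da above product), typically 12 to 48 hours, adding more reagent if it stalls. A persistent peak at that mass may be N-ethyl product (methylene near 3.2 ppm after desalting, against 3.9 for the monoester), which calls for more thiol and a shorter reaction. Filter, rinse with acetonitrile, evaporate and coevaporate twice with dry toluene before quenching, to minimise HBr formation.

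Hydrolyse the silyl esters in cold aqueous acetonitrile for 15 minutes, washing the silica with the same mixture to recover product. Combine, dilute with water and freeze-dry promptly. Avoid the usual methanol quench, which can transesterify the carboxylate. Remove any surviving Boc with 25% TFA in dichloromethane for 30 to 60 minutes.

At this scale, preparative C18 HPLC with water, acetonitrile and 0.1% formic acid is the most dependable route to 95%, and removes triethylammonium salts. If the product is unretained, precipitate the zwitterion instead by adjusting a concentrated aqueous solution to about pH 4 and adding acetone, keeping the liquors. Confirm purity by HPLC and phosphorus NMR, and measure content by quantitative proton NMR, since salts and water would distort assay concentrations. Store stocks frozen and avoid alkaline pH.

If the trial shows ester damage, keep the thiol silica, add 2,6-lutidine in slight excess over TMSBr and remove Boc separately. A tert-butyl or similarly acid-labile ester rules out the TFA step. In that case, use buffered TMSBr and trial selective Boc removal afterwards, once the ethyl bromide is gone, for example with 1 M HCl in dry ethyl acetate for a tert-butyl ester, monitoring closely.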